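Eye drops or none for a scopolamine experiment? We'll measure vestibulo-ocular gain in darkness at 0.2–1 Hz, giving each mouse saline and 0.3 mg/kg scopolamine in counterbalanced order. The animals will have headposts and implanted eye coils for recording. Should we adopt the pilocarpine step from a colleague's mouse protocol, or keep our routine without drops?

Best answer: Most people would worry that the coil loads the eye, but each mouse carries the same coil in both conditions.

More interesting is that you'd be giving an agonist alongside a blocker of its receptor. This spoils an experiment when the readout depends on the agonist working. In video tracking it does, because scopolamine prevents pilocarpine from shrinking the pupil enough for the camera to follow it.

Your signal is a voltage induced in a coil, which reports the eye's orientation whatever the pupil's size. The pupils will dilate, and you will still have your traces. Keep your routine without drops, calibrate the coils as usual, and compare each mouse's gain between the two injections.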